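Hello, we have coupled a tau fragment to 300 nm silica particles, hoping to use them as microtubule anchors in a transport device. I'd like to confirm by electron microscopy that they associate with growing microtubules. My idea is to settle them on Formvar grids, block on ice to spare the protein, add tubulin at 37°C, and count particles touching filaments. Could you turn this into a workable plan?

The key change is to block at 37°C as well. Formvar that has seen blocker only on ice may retain microtubules during assembly, so even an inactive anchor could appear to work. Equilibrating in warm buffer would put nothing on the sticky patches.

After adsorption, block on ice with 10% goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes. Rinse in cold tubulin buffer. Now give the grids 15 minutes on 10% goat serum at 37°C. Put protease inhibitor cocktail at 1:100 in both serum solutions to protect your tau.

Rinse, float on cold tubulin at 2 mg/mL with 1 mM GTP and 5% glycerol, and move to a humid 37°C chamber. Fix after about 5 minutes with 1% glutaraldehyde, then rinse and stain.

This treatment needs validating for your materials. On particle-free grids, confirm that your tubulin assembles on unblocked film, see how much cold-blocked film retains, and prolong the warm block until that film is practically bare. Then compare your anchors with equally sized latex beads taken through every block.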